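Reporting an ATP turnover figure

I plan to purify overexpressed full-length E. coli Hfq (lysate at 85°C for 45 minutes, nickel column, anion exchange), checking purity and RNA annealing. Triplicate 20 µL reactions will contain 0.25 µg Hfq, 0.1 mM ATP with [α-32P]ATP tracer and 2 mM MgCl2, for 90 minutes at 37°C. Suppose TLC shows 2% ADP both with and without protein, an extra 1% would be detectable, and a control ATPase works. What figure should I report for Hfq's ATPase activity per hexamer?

With an α-labelled tracer, hydrolysis produces labelled ADP, so the ADP fraction on the plate measures the share of ATP consumed. The 2% seen without protein is background. Since Hfq adds nothing to it and the control ATPase works, your result is an upper limit set by the smallest increase you could detect.

Each reaction contains 20 µL of 0.1 mM ATP, or 2,000 pmol. An extra 1% is 20 pmol, which over 90 minutes is about 0.22 pmol per minute. An Hfq hexamer is roughly 67 kDa, so 0.25 µg is about 3.7 pmol. Dividing gives about 0.06 ATP per hexamer per minute, or around five turnovers during the whole incubation.

The 85°C step might seem capable of destroying an activity before you measure it, and for most E. coli proteins it would be. Hfq, however, forms an exceptionally heat-stable ring, which is why heating is a routine way to purify it, and its C-terminal tails are disordered, with no fold to lose. To give a false negative, heat would have to irreversibly disable a catalytic site while sparing the same small fold that supports RNA annealing. Provided your annealing check passes, that is unlikely. The heating actually helps by removing host ATPases, traces of which could otherwise be mistaken for Hfq activity.

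Report it as **no detectable ATPase activity, with turnover below about 0.06 ATP per hexamer per minute (0.001 per second)**, at 0.1 mM ATP, 2 mM MgCl2 and 37°C.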